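When you quantify proteins in plasma dried on a glass-fiber lateral-flow blood separation strip, it is natural to treat the clean-looking plasma zone as uniform and cut close to the red cells. But the first 5 mm beyond the red cells yields nearly twice as much protein per area as the next 15 mm, across which recovery falls by about another quarter. This happens with 250 µL of healthy venous EDTA blood, dried overnight, eluted in PBS and measured by MRM mass spectrometry. Ordinary plasma proteins follow the same trend across four orders of magnitude in abundance, so the excess is not just red-cell protein. The first band reads higher, but its relative precision is similar. The same proteins are detectable farther along, so position matters little for detection alone.

The cause is unknown. Whatever it is, equal areas cut at different positions are not equivalent samples. A cut that works leaves out the first band and takes one piece, 1.5 × 1.7 cm, running from about 5 to 20 mm beyond the red-cell edge. Whether normalizing makes that band interchangeable with the rest isn't established, so don't count on it.

Even with this cut, replicate strips read high or low across proteins together. The gradient may contribute to these offsets, but that isn't proven. Normalize to total protein: multiply each response by the mean total protein across strips, divided by that strip's total protein. For proteins that measure well in liquid plasma, this cuts the average coefficient of variation by more than half, to about the liquid-plasma level, and brings the noisier ones under the usual 20% limit. Start with this correction on similar devices too. Keep the raw values, because normalization erases real differences in total protein between people.

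Good precision does not guarantee agreement with liquid plasma. Even with this cut and normalization, expect a minority of proteins to differ more than twofold, including the red-cell proteins hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2, which read high. Verify each target against matched liquid plasma when absolute concentrations matter.

The gradient is reproducible across strips and healthy donors on one device design. Don't assume the same distances hold for other designs, blood volumes, unusual hematocrits, capillary or patient blood, or longer storage. In those cases, cut three strips from one draw into consecutive 5 mm sections, elute them in equal volumes and compare total protein per area before normalizing. If recovery is high beside the red cells, leave that band out and start every cut at the same distance, where recovery levels off.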